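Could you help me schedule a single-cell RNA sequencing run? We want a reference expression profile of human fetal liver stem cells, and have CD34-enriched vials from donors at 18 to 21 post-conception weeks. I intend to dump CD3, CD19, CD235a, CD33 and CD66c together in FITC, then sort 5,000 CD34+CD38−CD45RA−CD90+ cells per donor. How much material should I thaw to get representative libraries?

Settle the dump channel before committing any vials. CD66c and CD33 are both widespread on liver CD34+ cells at these ages and may each label most of them. Your sort could yield a small, selected subset of stem cells, and deeper sequencing would not restore the missing ones.

1. Spend one aliquot on a pilot with every dump antibody on its own fluorochrome. Pooled in FITC, they cannot tell you which one removes what. Keep your four selection markers and add CD49f, plus CD201 and GPI-80 if there is room.

2. Use Fc block, and draw cutoffs from fluorescence-minus-one tubes of fetal cells, because the dominant peak could be positive. Run adult blood mononuclear cells alongside to compare brightness.

3. Apply asinh(x/cofactor), choosing a cofactor that leaves background as one peak. Build a joint UMAP from equal numbers of live singlets per sample, and make sure fetal clusters draw on several donors.

4. Color the CD34+CD38−CD45RA− region by each dump marker, especially where the stem markers coincide. Verify the overlap on ordinary plots, donor by donor, recording intensity and percentage.

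5. For each antibody, divide the phenotypic stem cells it would exclude by all phenotypic stem cells. This number decides your design. Drop CD66c and CD33 from the dump unless their losses are negligible. You can still record them in separate channels.

6. Thaw 5,000 ÷ (final gate frequency among live CD34+ cells × viability × CD34 purity × recovery) cells per donor. If you also want a double-negative library, measure that joint frequency directly and budget for whichever gate is smallest.

The evidence behind this advice is qualitative, so your pilot must supply the numbers. If the staining seems implausible, review titration and compensation or unmixing, and try another clone. Whether the positive cells engraft remains a question for functional testing.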